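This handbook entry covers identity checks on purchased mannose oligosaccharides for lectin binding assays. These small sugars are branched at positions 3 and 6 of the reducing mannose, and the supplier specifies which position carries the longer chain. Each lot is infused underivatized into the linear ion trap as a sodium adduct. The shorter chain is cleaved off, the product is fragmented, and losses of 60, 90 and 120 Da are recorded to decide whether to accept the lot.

Analysts usually compare against an unbranched 1→6 standard, about 5:3.5:1, but this can make a good lot look mislabeled or mixed.

1. Use about 4:6:1 for a retained 6-chain, because removing the 3-chain last boosts the 90 Da loss.
2. Call 1→3 only when that loss is at least fivefold above both others, since it leads for either linkage.
3. Run an authenticated branched sample identically, because support for these ratios is slim. These sugars have no core to remove last, so you cannot check by reversing the cleavages.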